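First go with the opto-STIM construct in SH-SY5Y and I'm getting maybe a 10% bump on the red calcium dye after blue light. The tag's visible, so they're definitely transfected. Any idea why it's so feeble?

My first guess is limited Orai capacity, since opto-STIM relies on endogenous channels and SH-SY5Y entry can be modest, especially after differentiation. To check, give 1 µM thapsigargin in calcium-free buffer, add back 2 mM calcium after ten minutes, and finish with ionomycin.

1. If add-back is weak but ionomycin is strong, channels are probably limiting. Co-transfect Orai1, starting at half the opto-STIM DNA amount.
2. If add-back is strong, suspect the stimulation. Confirm your usual buffer has about 2 mM calcium, then try one-second 470 to 488 nm pulses every ten seconds, recording for five to ten minutes.
3. If transfected cells start high, they may already be activated. Finding a GFP tag with blue light does this, so rest them in darkness for 20 minutes afterwards and choose moderate expressers.
4. If ionomycin is also feeble, suspect the readout. A red tag adds constant background, and Rhod-2 collects in mitochondria. Try Cal-590 or R-GECO with a non-red tag.

Before repeating anything, reanalyse only the tagged cells with background subtracted, because a whole-field average can shrink a good response to 10%. Include barely tagged cells and plot response against tag brightness. Higher expression can give smaller responses, possibly because the actuator outnumbers the channels, though that may not hold in SH-SY5Y. If dim cells do better, use less DNA or co-express Orai1. If the response stays small after these checks, test the construct in HEK293 cells.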